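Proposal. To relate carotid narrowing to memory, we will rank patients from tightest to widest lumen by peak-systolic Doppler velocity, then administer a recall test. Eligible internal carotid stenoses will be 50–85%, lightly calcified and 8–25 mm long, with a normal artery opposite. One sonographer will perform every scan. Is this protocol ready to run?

Review. Disagreement between operators is the obvious concern, but you have only one. My concern is that a single score ranks cases that vary in two ways. Anything else that raises a score gets mistaken for its target. In learning experiments, choosing the poorer option counts as exploration, so people who cling to an old favourite after rewards switch look adventurous.

Here, long lesions may rank as too tight, and memory loss associated with extensive plaque could be blamed on a small lumen.

In stenoses like yours, velocity can rise with length at a fixed area, for unknown reasons. Before starting, add total lesion length, L in mm, to the protocol. Estimate area in mm² roughly as 0.31 × L/(velocity − 2.02), with velocity in m/s, which works only comfortably above 2.02. Published findings are mixed, so check against reference imaging that this beats velocity alone before ranking anyone.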